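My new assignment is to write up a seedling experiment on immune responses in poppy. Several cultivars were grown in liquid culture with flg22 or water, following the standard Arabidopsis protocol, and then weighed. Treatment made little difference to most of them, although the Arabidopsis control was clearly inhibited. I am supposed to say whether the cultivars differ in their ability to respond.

Weights like these can arise when the protocol's 1% sucrose masks inhibition in poppy while Arabidopsis responds regardless. My control therefore vouches only for the peptide. Before invoking genotype, I'll repeat the mock and 5 µM flg22 treatments in sucrose-free medium. Support for the sugar effect is still slim, so I'll include identically handled 1% sucrose wells. For each cultivar, medium and independent repeat, I'll calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight). Cultivar differences that disappear without sugar go into my report as medium-dependent.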